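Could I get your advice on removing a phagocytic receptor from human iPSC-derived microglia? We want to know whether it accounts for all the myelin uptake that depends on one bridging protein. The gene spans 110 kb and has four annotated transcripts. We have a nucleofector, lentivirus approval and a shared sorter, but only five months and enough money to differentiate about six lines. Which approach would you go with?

I would knock it out in the iPSCs with Cas9 ribonucleoprotein and differentiate verified clones. Asking whether the receptor accounts for all of the uptake requires a true null, because any remainder after a knockdown is uninterpretable.

There is no need to remove 110 kb. Use two guides to delete an early, essential coding exon shared by all four transcripts, choosing one whose length is not a multiple of three and which lies downstream of any alternative starts. Nucleofect about a million cells with roughly 100 pmol Cas9 and 120 to 200 pmol total synthetic guide, and recover with ROCK inhibitor. Test two guide pairs, then sort the better pool into two or three 96-well plates with a cloning supplement. Low-density plating and picking works if sorter time is scarce. Confirm the deletion junctions, loss of the exon and a normal karyotype.

Spend your six lines on three knockouts and three unedited clones from the same procedure. If donor generality matters and both lines already differentiate well, use two knockouts and one control from each of two donors. Allow seven weeks for clones, eight for differentiation and the rest for assays. A protocol with repeated precursor harvests gives you repeat experiments cheaply. Confirm receptor loss by flow cytometry in the microglia, along with normal identity markers. Also blot them beside the controls with an antibody against a region outside the deletion that shorter forms would retain. A shortened receptor could escape your flow antibody yet support uptake that you would wrongly credit to a second receptor.

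Measure pHrodo-labeled myelin uptake in each genotype with and without the bridging protein, in serum-free medium, over a time course with a cytochalasin D control. The key result is whether adding the protein still increases uptake in the knockout, so set beforehand how small an increase counts as none. Microglia can secrete their own bridging proteins, so wash well and include a neutralizing condition if possible.

Freeze the edited pool as a fallback, since you can differentiate it and gate on receptor-negative cells. I would choose lentiviral CRISPRi only if the knockout impairs differentiation, because silencing and residual expression would weaken your conclusion.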